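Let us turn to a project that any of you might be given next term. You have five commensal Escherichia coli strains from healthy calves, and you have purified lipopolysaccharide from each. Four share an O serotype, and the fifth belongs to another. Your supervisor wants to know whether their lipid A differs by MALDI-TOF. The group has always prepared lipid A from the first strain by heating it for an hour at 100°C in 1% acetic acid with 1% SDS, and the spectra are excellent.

Would you put all five in the heating block and carry on? It sounds reasonable, since the bond we are breaking sits in the conserved inner core. Yet one strain can need something like four times the acid, detergent and heating time of its relatives. And the spectrometer will not warn you. It barely sees intact LPS, so whatever small, possibly atypical share was released can look beautiful.

So ask a gel first. Budget spare material and a day or two. Give a little of every strain the usual treatment, with the familiar one as your control. Each gets three SDS-PAGE lanes: treated, the same amount untreated, and one tenth as much untreated. After silver staining, look at the O-antigen ladder. If the treated ladder is dimmer than the one-tenth lane, roughly nine tenths or more has cleaved. Please remember those three lanes above everything else today.

What if the ladder stays? Raise acid and SDS together to 2%, keep the temperature at 100°C, and pull a gel sample every hour for about four hours. If that fails, do it again at 4%. Your main sample gets the least severe treatment that erases the ladder. Strains that passed stay where they were, because acid also attacks lipid A.

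Now convince a skeptic. Take a separate LPS preparation of the stubborn strain, use a second method, say 1 M acetic acid at 100°C for 1.5 to 4 hours, and compare spectra. Look for missing phosphate at 80 daltons, aminoarabinose at 131, or acyl chains. Since two acid methods might share an artifact, put your easy strain through both the mild and harsh treatments too. Then report who got what.

Should you test only the odd serotype? No. It hints at a different core, but that explanation is unproven, the evidence is sparse, and serotype cannot tell you which strain will resist.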